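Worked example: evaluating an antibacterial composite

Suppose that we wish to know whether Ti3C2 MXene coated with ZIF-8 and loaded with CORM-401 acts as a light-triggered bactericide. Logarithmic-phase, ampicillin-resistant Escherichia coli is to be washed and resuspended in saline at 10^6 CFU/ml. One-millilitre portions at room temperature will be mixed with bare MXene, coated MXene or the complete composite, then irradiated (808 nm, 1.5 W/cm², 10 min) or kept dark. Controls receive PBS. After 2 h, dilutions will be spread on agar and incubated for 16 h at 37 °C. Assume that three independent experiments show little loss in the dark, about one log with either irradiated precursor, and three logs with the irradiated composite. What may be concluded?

The first consideration is whether the laser could kill without any nanosheets. Water absorbs only about 2% of 808 nm light per centimetre. For an illuminated area of roughly 1 cm², the exposure delivers 900 J, of which about 20 J would be absorbed, warming 1 ml by around 4 to 5 °C even with no heat loss. From room temperature that is harmless, and E. coli has little that absorbs at this wavelength. The results also set a limit, since the precursors received the same exposure and lost only one log. Light alone therefore cannot reasonably explain three logs, and the irradiated PBS control should show almost no loss. Heating caused by MXene absorption is part of the intended action.

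The second consideration is the source of the extra two logs. Bare and coated MXene perform alike, so the ZIF-8 coating alone adds little, and the gain follows CORM-401 loading. Heat-promoted CO release acting on thermally stressed cells is a reasonable explanation. However, loading also introduces manganese and its ligand, and could alter heating, where a few degrees can matter. These possibilities affect the mechanism assigned, while leaving the light dependence of killing intact.

It may be concluded that the complete composite is a light-triggered bactericide against this strain under these conditions. It reduces the culturable count by about 99.9%, from roughly 10^6 to 10^3 CFU/ml, leaves about a hundredfold fewer survivors than either irradiated precursor, and has little activity in the dark over the same period. The pattern is consistent with combined photothermal and CO-mediated killing. Attributing the additional effect specifically to CO would require matched temperature traces and a comparison with CO-depleted composite or a CO scavenger.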